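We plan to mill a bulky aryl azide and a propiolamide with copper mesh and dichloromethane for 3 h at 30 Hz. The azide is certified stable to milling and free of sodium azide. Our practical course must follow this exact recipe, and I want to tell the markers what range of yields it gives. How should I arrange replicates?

Grinding an azide raises safety questions first, but your certification covers both its stability and the hazardous residue.

You are also reading a sluggish process once, early, which misleads whenever the reading is taken for eventual capacity. In mice whose wombs become receptive late, an implantation signal given on the normal day fails, although it works a day later. Similarly, a short, additive-free run can badly understate copper mesh: one equivalent of sodium ascorbate and 6–8 h can raise the yield severalfold, even though the copper starts as metal.

Your markers, however, need the yield of this recipe at 3 h, and nothing attainable under other conditions changes that. Run it as written, starting with six independently loaded jars spread over three days. Use the students' equipment and workup, and report the mean and spread.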